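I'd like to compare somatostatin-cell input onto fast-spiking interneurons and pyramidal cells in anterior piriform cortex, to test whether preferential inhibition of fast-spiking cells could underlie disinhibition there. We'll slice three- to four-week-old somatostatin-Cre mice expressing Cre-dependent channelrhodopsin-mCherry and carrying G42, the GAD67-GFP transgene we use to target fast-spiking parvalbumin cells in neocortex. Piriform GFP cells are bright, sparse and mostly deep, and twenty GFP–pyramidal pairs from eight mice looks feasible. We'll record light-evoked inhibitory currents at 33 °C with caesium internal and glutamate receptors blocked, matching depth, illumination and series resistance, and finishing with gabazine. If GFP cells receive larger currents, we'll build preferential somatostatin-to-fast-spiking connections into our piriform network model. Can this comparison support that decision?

Let's start with the currents. Pairing cells and matching depth and illumination should handle much of the variation in opsin expression and light delivery. Glutamate blockade removes recruited excitation, caesium and matched series resistance help the clamp, and gabazine confirms GABA-A transmission. Twenty pairs from eight mice seems reasonable for a sizeable difference. So you should be able to tell whether GFP cells receive more current.

But your model needs those cells to be fast-spiking, so how do we know they are? G42 earns that interpretation in neocortex. It's a GAD67 transgene, though, and its restriction to a subset of parvalbumin cells depends on how that particular insertion is regulated. Nothing directly ties the GFP to parvalbumin or to firing pattern. Piriform is paleocortex, with a different mix of interneurons, and the same transgene could label a different population there.

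Does bright, sparse and deep settle it? That fits parvalbumin cells, but deep piriform also contains somatostatin and regular-spiking multipolar cells. The mCherry or a direct photocurrent might expose somatostatin overlap, but their absence wouldn't make a cell fast-spiking.

Ordinarily you'd notice the wrong firing pattern as you recorded. Here, caesium blocks the potassium channels that make fast spiking possible, so you lose that check. You could collect twenty clean pairs, find a real difference and assign it to the wrong cell type. That matters for disinhibition, because suppressing a dendrite-targeting cell has different consequences from suppressing a perisomatic basket cell.

So I wouldn't let the comparison alone decide the model. First, record a small set of piriform GFP cells across a few mice, at the same ages and depths, with potassium internal, looking for narrow spikes and sustained, weakly adapting high-frequency firing. Alongside that, stain piriform sections for parvalbumin, with neocortex as the positive reference. If the GFP cells are overwhelmingly fast-spiking and parvalbumin-positive, run your pairs as designed. Until that is shown, larger currents would support only stronger input onto G42-labelled cells.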